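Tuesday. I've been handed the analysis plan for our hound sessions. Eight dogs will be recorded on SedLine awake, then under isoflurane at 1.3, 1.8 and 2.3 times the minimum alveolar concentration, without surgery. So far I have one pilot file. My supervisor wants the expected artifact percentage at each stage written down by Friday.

My first instinct is that artifact disappears once the dog stops moving. But SedLine sometimes flags a heavily suppressed trace, so I need to forecast movement and suppression separately.

Awake dogs fidget, so I expect moderate artifact. With continuous anesthetic EEG, I expect almost none. The upper two doses may bring heavy suppression, and there I must allow a wide range.

For isoflurane, I'll pencil in an average below the awake value at peak suppression, as I would for propofol. For sevoflurane I would have guessed well above it. That difference is unexplained and rests on little evidence, so I'll open the pilot to see where the trace flattens and whether flags follow.

A low reading won't tell me that a dog has escaped heavy suppression. I need raw EEG, suppression ratio and muscle activity exported together, and I'll plot artifact against both indices within each dog before averaging.

Flagged stretches that are nearly flat, with quiet muscles and sound impedance, will stay in and prompt a look at dose and blood pressure. Discarding them would make the dogs seem lighter than they were.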